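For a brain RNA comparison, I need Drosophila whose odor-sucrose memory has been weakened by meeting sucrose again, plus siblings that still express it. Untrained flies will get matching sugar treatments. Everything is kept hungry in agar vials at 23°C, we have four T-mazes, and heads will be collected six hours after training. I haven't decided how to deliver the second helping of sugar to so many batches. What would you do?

People will warn you that eating sugar changes transcription, but your untrained groups let you account for that. The more consequential point is that you are treating the delivery of a reward as a matter of logistics. Each way of delivering it puts the animal in a different situation, and the same reward can alter a memory in one situation while leaving it untouched in another. When the final readout isn't behavior, nothing announces that the treatment has failed.

With four mazes available, the natural choice would be to run the batches back through the training tubes. Sucrose there causes no detectable memory loss. You would sequence two sets of flies that both still approach the odor, and might decide that weakening leaves no transcriptional trace.

Give the sugar in agar vials like those the flies already live in, with no added odor. This is an empirical rule with no known mechanism. It holds even for flies trained in vials, so don't assume that any container unlike the training one will serve. A big bottle for bulk feeding would need validating first.

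For each batch, line a 25 ml vial containing 3 ml of 1% agar with dried-sucrose paper, and prepare a plain-paper twin. Three hours after training, tip the groups in for five minutes, then return them to sugar-free agar. Work away from odorants, because a novel odor paired with the sugar keeps the memory intact. At collection time, test spare flies from the same batches, and proceed with sequencing once you have confirmed that the controls remember and the sucrose-vial flies score lower.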